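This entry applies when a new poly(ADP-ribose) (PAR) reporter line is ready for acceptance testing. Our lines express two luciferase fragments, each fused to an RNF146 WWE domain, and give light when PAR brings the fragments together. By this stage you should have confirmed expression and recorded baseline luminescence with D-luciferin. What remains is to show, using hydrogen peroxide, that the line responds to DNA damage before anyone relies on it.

The peroxide dose matters most. After 30 minutes, expect signal to rise between about 12.5 and 50 µM and to be suppressed above that. The several hundred micromolar used for immunoblots can make a good line look dead. Oxidative interference with the luciferase readout is suspected but unproven.

1. Seed 5,000–20,000 cells per well in a 96-well plate a day ahead. Allow about eight wells per condition to average out noise.
2. Include, where available, a matched line with the nonbinding WWE mutation R163A on the N-terminal luciferase fragment. It reveals changes in light unrelated to PAR. A single T2A-linked vector keeps the two fragments at similar levels.
3. Prepare vehicle and twofold peroxide steps from about 3 to 200 µM, so that you can locate the peak. If only one dose fits, use 50 µM, or 25 µM for more margin. Methyl methanesulfonate at a few hundred micromolar is an alternative.
4. Treat for 30 minutes, change to medium containing 150 µg/mL D-luciferin, wait four minutes, and read. The sensor is sensitive enough without kinetic reading or inhibition of the PAR-degrading enzyme PARG.
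5. Divide mean treated luminescence by mean vehicle luminescence for each line and dose. A rising sensor with a flat mutant indicates PAR. A fall in both indicates interference and must not be scored as PARP inhibition.
6. Adopt a dose on the rising part of the curve. If light falls as dose increases, lower the dose before altering the timing or construct, because dim wells may still contain plenty of PAR.
7. Confirm specificity by checking that a PARP inhibitor lowers the signal and a PARG inhibitor raises it. A negative blot does not refute the result, since blots are less sensitive.

The 50 µM ceiling rests on one osteosarcoma line. Repeat the titration whenever the cells, density, medium, exposure time or luciferase change.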